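A hasty reader of choice data would say that trained mice repeat their mistakes. Attentive mice actually tend to switch after an error, but spells of inattention, spent choosing one side, supply enough errors to reverse the average.

Similarly, people watching their own hand and a rubber one being brushed can feel that they own both and are touched on both. A wrong-sided rubber hand weakens ownership while touch stays high, so a combined score blunts the change. Both summaries merge things that respond differently.

Exercise.

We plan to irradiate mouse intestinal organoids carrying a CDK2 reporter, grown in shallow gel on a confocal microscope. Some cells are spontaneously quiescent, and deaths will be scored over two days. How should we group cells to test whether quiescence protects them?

Solution. Cells, like mice, can change state during observation. In cultured epithelial cells, stress makes many cycling cells quiescent and improves their survival. If organoids do likewise, "cycling at irradiation" becomes another combined score, and protection will be understated, though we have no reason to expect reversal.

Pretreatment labels are therefore insufficient. Measure conversion by following CDK2 activity from a day before irradiation to 48 hours after. Compare already quiescent, converting and persistently cycling lineages. Because early deaths cannot count as conversions, also compare survival from a fixed time after most conversions. Then test p21-knockout organoids, first confirming that they lack quiescence. Protection predicts poorer survival after irradiation, beyond any difference in unirradiated controls.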